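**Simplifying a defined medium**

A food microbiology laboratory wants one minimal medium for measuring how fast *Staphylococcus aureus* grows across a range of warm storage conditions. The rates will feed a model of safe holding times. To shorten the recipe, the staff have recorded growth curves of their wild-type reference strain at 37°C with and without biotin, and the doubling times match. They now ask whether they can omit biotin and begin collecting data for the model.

The ingredient was tested only at the growth optimum, where a vitamin's benefit to cells that can synthesise it may disappear. At 30°C, biotin can raise this organism's growth rate by about half, so omitting it could make predicted holding times dangerously long.

Before changing the recipe, compare 0 and 4 nM biotin at 30°C and the other modelled temperatures, using biotin-depleted medium and washed, dilute inocula. Take each rate from the exponential slope of ln(blank-corrected OD) against time. Published experience is mixed, so verify the effect locally, and retain biotin if it helps anywhere.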